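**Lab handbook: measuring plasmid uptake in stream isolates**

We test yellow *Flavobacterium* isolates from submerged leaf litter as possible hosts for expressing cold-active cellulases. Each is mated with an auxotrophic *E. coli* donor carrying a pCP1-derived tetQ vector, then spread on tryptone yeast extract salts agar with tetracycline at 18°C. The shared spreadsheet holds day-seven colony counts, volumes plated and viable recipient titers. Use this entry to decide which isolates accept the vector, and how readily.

1. Repeat each mating beside one using the plasmid-free donor, matching cell numbers, agar batch and incubation. This matters most: in *F. psychrophilum*, tetracycline can allow hundreds of recipient colonies by days 6–7 without any transfer. Our isolates may differ, so check each. Donor auxotrophy cannot suppress recipients.
2. Inspect both sets daily and pick while the control is blank. Similar counts show neither success nor failure.
3. If the control grows, replace the tetQ coding sequence with aac(6′)-aph(2″), retaining its expression signals. In *F. psychrophilum*, expect transconjugants in 3–4 days and a blank control on 10 µg/mL gentamicin. Evidence is limited, so test that dose on your isolate.
4. Restreak candidates beside their parent and extract the plasmid, because PCR from the original plate can detect leftover donor DNA. Keep tetracycline wherever controls stay blank and extractions are positive.
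5. Rank isolates by (colonies × fraction confirmed)/(fraction plated × total viable recipients). Raw counts could simply favor the isolate that tetracycline inhibits least.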